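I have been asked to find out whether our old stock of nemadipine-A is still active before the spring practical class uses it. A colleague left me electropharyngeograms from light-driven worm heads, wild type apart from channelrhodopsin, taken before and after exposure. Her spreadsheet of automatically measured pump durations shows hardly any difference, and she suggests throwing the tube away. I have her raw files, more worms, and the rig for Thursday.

I need to know where her measurement ends. Automated duration normally runs from E, at contraction onset, to R, when the corpus repolarizes. The terminal bulb carries on until the little r spike. This L-type antagonist can lengthen paced wild-type pumps out to r while leaving E-to-R looking normal, so perfectly good stock could have produced her spreadsheet. Rescoring is my first priority.

1. I will confirm that she paced at 1 Hz, since faster driving can hide much of the difference. Otherwise I will record new before-and-after trains at that rate, using 10–35 ms blue pulses. I will drop the opening five pumps of each.
2. I will have someone code the filenames, then let the software place E and R. E should peak about 8 ms into the flash, after the photocurrent peak.
3. I will pick r myself, looking beyond R for a small, repeating blip pointing the same way. I must look all the way to the following pump, because late spikes are exactly what I am after.
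4. Where I cannot see r, I will leave a blank and never fill it with R. I will report the fraction scored in each condition, as uneven visibility could skew the answer.
5. I will calculate t(r) − t(E), along with t(R) − t(E) and t(r) − t(R), then compare each head's averages using paired, two-sided tests.
6. On Thursday I will immobilize treated and control worms on 10% agarose with polystyrene beads, pace them, and film. A kymograph along the grinder's path will give the time from first movement to greatest displacement. At 20 frames per second I get only 50 ms resolution, so I will average many pumps.

Not every lab sees this lengthening, and intact worms may need a different exposure. I will check that fresh drug produces it here before blaming our tube.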